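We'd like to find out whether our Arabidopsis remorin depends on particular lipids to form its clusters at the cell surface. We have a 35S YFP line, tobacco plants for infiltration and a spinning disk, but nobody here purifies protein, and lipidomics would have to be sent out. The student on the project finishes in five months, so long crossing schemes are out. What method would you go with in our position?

I'd deplete lipids in living cells and image the clusters, starting with sterols and PI4P, both implicated in remorin organisation.

Grow your YFP seedlings on fenpropimorph (around 50 µg/ml) to alter sterols, and cross-check with 10 mM methyl-β-cyclodextrin for 30 minutes. For PI4P, co-infiltrate tobacco with your remorin and membrane-targeted SAC1 phosphatase, using the catalytically dead version as the control, and image after two days. Request those plasmids now, plus a red PI4P sensor to confirm depletion. Phenylarsine oxide (30 µM, 30 minutes) is a less specific fallback.

Also request seed and plasmid for YFP lipid-anchored to the plasma membrane, and treat it identically, since lipid depletion may disturb membrane-targeted proteins generally. Only changes beyond this control's suggest a remorin-specific requirement.

Measure clustering and membrane association separately across three experiments, with solvent controls. Compare cells of similar brightness, since 35S expression can itself affect clustering.

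This tests dependence within five months. Showing direct binding would need a collaborator's liposome assays.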